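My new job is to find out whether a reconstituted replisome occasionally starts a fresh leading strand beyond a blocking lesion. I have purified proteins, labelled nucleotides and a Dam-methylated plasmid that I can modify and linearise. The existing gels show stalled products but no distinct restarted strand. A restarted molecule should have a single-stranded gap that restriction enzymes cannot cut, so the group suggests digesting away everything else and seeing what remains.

The placement of the sites matters most. I am tempted to put them right beside the lesion to save short gaps, but lagging-strand daughters can resist a cut about 20 nucleotides downstream, and I would count them as restart. Re-priming gaps can exceed 85 nucleotides, so I have room to reach farther.

First, I will build in unique sites for three different duplex-specific enzymes, staggered from about 20 to 85 nucleotides. That lets me change the window without recloning. I also need several kilobases beyond the lesion, because with only a few hundred bases, daughters unwound without restart would comigrate with full-length DNA.

Next, I will replicate with label and without ligase, then cut near the origin to even out the scattered leading-strand starts. I will electroelute full-length DNA from a native gel and split it three ways. Every aliquot gets DpnI to destroy unreplicated template, plus the nearest enzyme, the nearest two, or all three.

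How will I know what survived? A distant downstream cut cannot tell me, since lagging-strand daughters are duplex there as well. I need a native gel followed by a denaturing dimension. Under the resistant full-length band, I want a stalled strand matching the distance from the origin-proximal cut to the lesion, and a restart strand matching the lesion-to-end distance minus the gap. I must design those to differ clearly. Fragments of a few hundred nucleotides will mean Okazaki contamination.

I will settle on the shortest window that removes those fragments and keeps both leading strands. Both must disappear on undamaged template and when I omit an essential firing factor, since replication-independent labelling also gives full-length signal.

The distances come from qualitative work in one yeast system, so I will trust my digest series over them. Whatever I recover is a lower bound, and a blank result cannot exclude very short gaps.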